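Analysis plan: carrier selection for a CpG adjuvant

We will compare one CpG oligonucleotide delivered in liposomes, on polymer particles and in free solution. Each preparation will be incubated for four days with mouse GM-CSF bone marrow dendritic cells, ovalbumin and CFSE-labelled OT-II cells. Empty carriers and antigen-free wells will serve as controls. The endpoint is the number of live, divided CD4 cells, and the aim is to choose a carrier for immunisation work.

Each count will reflect priming offset by suppression. CpG makes these dendritic cells release nitric oxide and prostaglandin E2 (PGE2), which arrest and can kill T cells. Efficient delivery could therefore produce a low count.

Every condition will receive four treatments from setup: solvent, 40 μM L-NMMA, 10 μM indomethacin, and both drugs. The combination is essential, because blocking nitric oxide synthase rescues little while cyclooxygenase still supplies PGE2.

We will divide each preparation's count by the ovalbumin-only count under the same treatment, since the drugs also raise that baseline. Two outcomes will be reported:

1. The ratio with both drugs will estimate stimulation.
2. The solvent ratio, together with CD4 death, Griess nitrite and PGE2 by ELISA, will describe suppression.

The first outcome alone will not decide selection. Milder suppression and lower mediator levels without drugs may better predict expansion in animals. Evidence for that link is thin and may not extend to carriers, so we will confirm the order in immunised mice around day eleven.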